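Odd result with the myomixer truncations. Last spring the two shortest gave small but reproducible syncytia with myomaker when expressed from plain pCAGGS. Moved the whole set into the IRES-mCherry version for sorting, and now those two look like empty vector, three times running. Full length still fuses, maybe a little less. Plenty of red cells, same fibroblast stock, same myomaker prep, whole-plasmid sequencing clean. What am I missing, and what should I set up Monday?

My best bet is the IRES cassette, which can make a weak fusogen look inactive. The cause isn't certain, but it may lower myomixer expression, dropping the two marginal truncations below threshold. Slightly weaker full length fits, and red cells don't tell you how much peptide is there, since mCherry is translated separately.

On Monday, compare both backbones for the two shortest, full length and empty vector, with myomaker and total DNA constant. Run the plain pCAGGS wells with and without a separate mCherry plasmid at a tenth of the DNA. Score unsorted wells blind at 48 and 72 hours, and check the maps for a changed Kozak or upstream ATG.

If only the old clones fuse, count both truncations as active, return the whole set to plain pCAGGS, and sort on cotransfected mCherry, provided they still fuse with it. If both versions fuse, sorting or replating density is the suspect. If neither does, thaw earlier fibroblasts and try fresh serum.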